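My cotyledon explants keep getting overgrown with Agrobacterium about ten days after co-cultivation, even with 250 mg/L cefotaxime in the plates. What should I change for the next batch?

Switch to timentin at 300 to 400 mg/L and carry over fewer bacteria, since cefotaxime at 250 mg/L often can't hold a heavy load.

Inoculate at an OD600 of 0.1 to 0.3 for about ten minutes, blot well, and co-cultivate for just two days at 22°C on filter paper laid over the medium. Then rinse three times in sterile water, soak for ten minutes in 500 mg/L timentin, and blot again.

Use fresh plates, adding antibiotic once the agar cools to about 55°C. Transfer after one week, ahead of your usual outbreak, then every 10 to 14 days. If a halo appears, discard that explant and move its clean neighbors.

If you only have cefotaxime, try 500 mg/L, with uninoculated controls to check that regeneration doesn't suffer.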